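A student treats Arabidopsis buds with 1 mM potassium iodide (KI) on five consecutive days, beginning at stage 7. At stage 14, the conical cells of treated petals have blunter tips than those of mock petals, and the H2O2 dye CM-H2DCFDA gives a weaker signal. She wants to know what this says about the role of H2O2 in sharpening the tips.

**1. How do these data arise?**

Days of KI remove H2O2, which dims the dye. H2O2 also appears to restrain superoxide accumulation, so the superoxide signal rises in the same petals. Although superoxide lies upstream of H2O2, it cannot be assumed constant.

**2. What should she measure next?**

She should split sibling petals from mock, KI and 5 mM n-propyl gallate groups between 40 µM dihydroethidium (DHE) for superoxide and 10 µM CM-H2DCFDA, staining for 30 minutes. She should lock DHE gain on KI petals and CM-H2DCFDA gain on mock, then image the central adaxial blade. Background-subtracted KI/mock ratios should exceed one for DHE and fall below one for CM-H2DCFDA. Propyl gallate, a superoxide scavenger, should dim DHE. The rise rests on images and laboratories' results are mixed, so she must check its direction and size.

**3. If both signals change, what can she conclude?**

KI shifts the balance of reactive oxygen species. The blunt tips could reflect less H2O2, more superoxide or both, and staining cannot decide which.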